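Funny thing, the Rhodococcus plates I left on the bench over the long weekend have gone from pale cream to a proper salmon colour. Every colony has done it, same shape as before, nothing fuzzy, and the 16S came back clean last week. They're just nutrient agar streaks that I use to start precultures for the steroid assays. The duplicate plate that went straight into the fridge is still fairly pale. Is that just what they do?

Yes, that's normal. Many Rhodococcus strains make carotenoids and turn salmon or orange as the colonies age, often more strongly in the light. Your bench plates had several days of warmth and light, while the fridge plate was cold and dark. With every colony changing together and keeping its shape, there's no reason to suspect contamination.

They're fine for starting precultures, though older colonies can lag a little. For comparable steroid assays, pick from plates of a similar age, refrigerate them once grown, and restreak from the glycerol stock every few weeks.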